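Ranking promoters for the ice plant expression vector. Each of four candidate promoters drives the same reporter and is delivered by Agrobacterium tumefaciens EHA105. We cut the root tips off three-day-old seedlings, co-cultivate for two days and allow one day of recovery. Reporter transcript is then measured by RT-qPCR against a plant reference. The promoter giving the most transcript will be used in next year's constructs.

1. Base the ranking on cotyledons. Although cutting the root tip raises the transformation rate, EHA105 gives expression mainly in cotyledons, with none visible by GUS staining in roots. Root RNA could leave you ranking background noise.
2. Stain whole sibling seedlings given intron-containing GUS, ideally under each promoter. Bacteria cannot splice the intron, so blue marks plant expression. The cotyledon pattern rests on limited evidence and needs this check.
3. After recovery, cut off the cotyledons, blot them and freeze them at once. Including other organs probably dilutes the signal.
4. Set seedlings per pool to target mass divided by the mass of one cotyledon pair, staying below column capacity. Expect about three quarters to contribute expressing cotyledons, so use several pools per promoter to allow for uneven delivery.
5. Run no-RT and plasmid controls to reveal DNA carryover and failed PCR. If only the reference amplifies, look at the stained siblings before rejecting a promoter.
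6. Report the ranking as applying to cotyledons, since it does not measure promoter strength in roots.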